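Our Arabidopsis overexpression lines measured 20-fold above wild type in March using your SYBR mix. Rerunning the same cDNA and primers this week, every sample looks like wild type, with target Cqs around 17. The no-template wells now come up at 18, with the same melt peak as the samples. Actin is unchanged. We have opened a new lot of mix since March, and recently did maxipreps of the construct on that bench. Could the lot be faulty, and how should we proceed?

A faulty lot is unlikely. The matching melt peak at Cq 18 in your no-template wells points to construct plasmid from the maxipreps, swamping the differences between samples. Unchanged actin suggests the mix works.

1. Clean the bench and pipettes with fresh 10% bleach, then rinse. Set up elsewhere with filter tips and pipettes never used for plasmid.
2. Run no-template controls with fresh primers, water and unopened mix, then swap in each old reagent singly.
3. Discard anything positive. Once blanks are clean, retest the cDNA, remaking it with no-RT controls if wild type still reads high.

If only the new lot gives signal, even from an unopened tube, send us the lot number and run files. Your March results should stand if their controls were clean.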